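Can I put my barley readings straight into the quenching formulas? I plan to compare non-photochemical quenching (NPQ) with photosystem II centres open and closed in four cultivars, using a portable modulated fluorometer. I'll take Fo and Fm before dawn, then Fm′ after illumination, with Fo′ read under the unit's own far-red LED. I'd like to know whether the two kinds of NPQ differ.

Check the fluorometer first. An internal far-red LED can nudge up the measuring light, and fluorescence rises in proportion. Your Fo′ would get that boost while Fo would not, making open-centre NPQ too small. This hurts most when quenching is weak: if Fo/Fo′ were really 1.05, a 1% boost would cost you about a fifth of the answer.

At your barley settings, flick far-red on and off several times over an inert fluorescent standard, then over a non-fluorescent blank. If neither budges, you need no far-red correction. If either does, my first try would be to subtract the blank offset and divide every far-red reading by the standard's blank-subtracted on/off ratio. See whether that also flattens the jump on a brighter or dimmer standard.

Then use (Fo/Fo′ − 1) × Fm/Fo for open centres and Fm/Fm′ − 1 for closed ones. Don't tune the correction until they agree. In wild-type Arabidopsis the open value is still roughly a third lower afterwards, and the gap varies with genotype. I'd bet on a gap in barley too, so check the instrument and then measure both values in each cultivar.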